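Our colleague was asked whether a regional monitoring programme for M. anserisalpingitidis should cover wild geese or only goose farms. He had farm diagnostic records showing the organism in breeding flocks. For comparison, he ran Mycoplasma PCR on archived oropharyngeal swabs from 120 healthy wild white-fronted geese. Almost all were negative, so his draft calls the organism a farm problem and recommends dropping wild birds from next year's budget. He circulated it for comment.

The recommendation depends on a carriage rate that these swabs cannot supply. This organism is associated with the cloaca and reproductive tract, and carriage there also occurs in healthy wild geese. A flock in which most birds are carriers can give almost entirely negative throat swabs.

Before cutting the budget, he should test cloacal swabs, archived or new. For new ones, gently rotate a sterile synthetic swab against the lining 1–2 cm inside the vent, keep it cool in PCR-compatible preservative, and freeze it that day at −20 °C or below. Screen by genus-specific 16S PCR with an internal amplification control. Follow with species assays, starting with M. anserisalpingitidis, confirm a selection of those results by partial rpoB sequencing, and sequence unidentified 16S products.

He should then base his advice on cloacal positives divided by birds tested for each host species. Existing evidence is geographically narrow, so comparing both sites in some local birds is worthwhile. Finding carriers would undermine the claim that the organism is confined to farms, though it would not demonstrate transmission.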